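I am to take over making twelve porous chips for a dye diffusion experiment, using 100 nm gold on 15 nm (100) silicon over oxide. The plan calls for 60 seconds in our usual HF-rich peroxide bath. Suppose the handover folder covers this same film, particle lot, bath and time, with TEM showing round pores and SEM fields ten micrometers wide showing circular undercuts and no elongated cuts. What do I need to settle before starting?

My first thought is whether the bath suits a film this thin. Being rich in HF is no guarantee. With 200 nm gold on 18 nm silicon, 155 mM peroxide makes the particles move sideways even in 19 M HF, and they leave narrow slits that can run for micrometers. If I were facing that, or had no images, I would go to about 20 mM peroxide with the HF near 19 M.

But the folder answers the question directly. The TEM tells me that the openings are round. A close view alone could miss a long cut nearby, so the wide SEM fields matter too, and they show none. Both come from the film, particles, bath and etch time that I will actually use, so I am not extrapolating from a thick wafer or a different colloid.

That leaves me no slit formation to correct and no reason to reformulate. I will set up with full HF precautions and etch all twelve chips in the usual bath for 60 seconds.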